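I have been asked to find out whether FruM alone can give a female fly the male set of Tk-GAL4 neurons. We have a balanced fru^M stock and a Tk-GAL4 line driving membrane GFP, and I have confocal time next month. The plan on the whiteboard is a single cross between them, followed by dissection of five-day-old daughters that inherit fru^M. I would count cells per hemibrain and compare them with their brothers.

First I must build fru^4-40 into the GFP stock, so that I can test fru^M/fru^4-40 daughters. The whiteboard cross gives fru^M/+ females, which specify these neurons incompletely, and I would underrate FruM. Over the deficiency, I expect the male number, about five or six per hemibrain. Both genotypes have one FruM-producing copy, so copy number cannot justify swapping them. Why they differ is unresolved. I will score heterozygotes separately against the same male controls. If I need tighter labeling, I will use Otd-nls:FLPo, because the hypomorphic fru^FLP would change the genotype I am testing.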